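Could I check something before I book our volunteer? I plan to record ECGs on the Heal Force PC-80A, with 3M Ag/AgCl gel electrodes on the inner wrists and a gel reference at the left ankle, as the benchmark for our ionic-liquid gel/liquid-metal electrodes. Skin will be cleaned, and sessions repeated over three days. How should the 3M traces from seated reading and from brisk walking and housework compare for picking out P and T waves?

The electrodes stay the same between your two conditions, but what happens beneath them changes considerably. Wrist-to-wrist recording is essentially lead I, where P waves are roughly 0.05–0.15 mV and T waves roughly 0.1–0.4 mV, so little interference is needed to hide them.

Sweat could loosen the adhesive, but fresh 3M electrodes on clean skin should stay attached through short sessions. Movement matters more. Wrist bending and cable tugging stretch the skin and disturb the contact, producing shifts that can reach a millivolt or so even with good adhesion. These differ between wrists, so neither the differential amplifier nor the ankle reference cancels them. They also overlap P and T waves in frequency, which limits what filtering can remove.

Muscle activity adds a second problem. Gripping, wiping and lifting activate the forearm muscles and others along the recording path, readily producing signals as large as a P wave. Your ionogel electrodes will pick these up too.

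I would expect clear P, QRS and T waves during seated reading with the arms supported. During brisk walking and especially housework, expect baseline wander and noise bursts, with R peaks usually recognisable, T waves intermittently distorted and P waves often unreadable. Go ahead and book, but treat the moving 3M traces as a comparator with its own artefacts. Tape the leads identically for both electrode types, script the activities and score the fraction of beats with identifiable waves. If you need a dependable reference waveform during movement, add a simultaneous torso recording.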